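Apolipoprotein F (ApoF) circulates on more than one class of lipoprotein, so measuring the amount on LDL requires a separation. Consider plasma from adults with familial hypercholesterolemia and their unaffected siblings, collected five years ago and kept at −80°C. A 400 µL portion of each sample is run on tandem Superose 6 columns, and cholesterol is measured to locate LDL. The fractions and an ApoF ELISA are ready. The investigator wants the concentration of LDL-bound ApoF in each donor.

Assaying only the LDL fractions would miss most of it. Over months to years at −80°C, ApoF leaves LDL and elutes as a new peak near 96 kDa. The 470 kDa HDL-associated pool appears stable, so the new peak is credited to LDL. Assay every fraction from before LDL until past albumin, total concentration times volume within each peak, and calculate:

**LDL-bound ApoF = (LDL peak + 96 kDa peak) ÷ plasma volume loaded.**

Exclude the 470 kDa peak. Evidence is limited, so report a reconstruction and check that fresh plasma lacks the 96 kDa peak.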